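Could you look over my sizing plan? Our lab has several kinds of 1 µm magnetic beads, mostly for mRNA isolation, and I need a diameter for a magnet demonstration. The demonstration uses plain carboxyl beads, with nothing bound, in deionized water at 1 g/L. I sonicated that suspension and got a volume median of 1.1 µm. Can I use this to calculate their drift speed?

Use the 1.1 µm you measured, and keep water as the medium. Water becomes a misleading reference with RNA-loaded oligo(dT) beads, which can form clusters of several micrometers within minutes there while remaining single in high-salt buffer containing SDS. Your beads have a plain carboxyl surface, carry no RNA and are themselves the particles you want to describe. Such beads stay separate in water, consistent with your reading. Calculate the speed as usual from v = F/(3πηd), where F is magnetic force, η is viscosity and d is diameter.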